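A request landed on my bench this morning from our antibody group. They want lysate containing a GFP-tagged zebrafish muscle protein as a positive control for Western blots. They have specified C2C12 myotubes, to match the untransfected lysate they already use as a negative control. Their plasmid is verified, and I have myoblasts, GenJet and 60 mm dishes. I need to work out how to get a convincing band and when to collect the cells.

The word that matters is "myotubes," because it means the cells must still fuse after taking up DNA. GenJet's manufacturer recommends transfecting trypsinized cells in suspension. That might do for myoblast lysate, but here it would leave me many rounded cells, poor fusion and little protein. I cannot make the myotubes first, either, since transfection fails once they mature. I will therefore treat an intact monolayer and begin differentiation that afternoon.

My schedule for each 60 mm dish is as follows.

1. I will plate 600,000 myoblasts and wait for about 95% confluence, which should take around 36 hours.
2. I will combine 5 µg plasmid and 20 µL GenJet in 500 µL serum-free DMEM and allow 15 minutes at room temperature.
3. I will replace the culture medium with a separate 500 µL of serum-free DMEM and add the mixture dropwise. This lets the complexes form at high concentration while still keeping the cells covered.
4. After 20 minutes at 37°C, I will add 5 mL warm growth medium and incubate for 3.5 hours.
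5. I will rinse with PBS and add 5 mL DMEM containing 2% horse serum, 1 µM insulin, 25 mM HEPES, and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic.
6. I will feed daily and aim to lyse on day 7, since much older monolayers may peel off.

Before lysis, I will look for elongated myotubes in brightfield and photograph five random fields at fixed fluorescence settings. Fluorescent area multiplied by total intensity will let me compare dishes, and an anti-GFP blot will confirm the product.

These conditions rest on limited work with a single myosin fragment, and the fish protein may accumulate differently. I will set up spare dishes for a time course before promising a delivery date.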